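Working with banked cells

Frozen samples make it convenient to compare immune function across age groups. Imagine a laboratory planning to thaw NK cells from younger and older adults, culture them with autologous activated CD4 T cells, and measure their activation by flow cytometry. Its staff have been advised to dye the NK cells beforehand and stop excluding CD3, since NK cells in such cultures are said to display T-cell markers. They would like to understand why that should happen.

The CD3 comes from the T cells, and transfers to a fraction of the NK cells during contact. Many NK cells also stain dimly for CD4, whose source is unsettled: it may be transferred too, or the NK cells may make their own. A CD3−CD56+ gate consequently rejects real NK cells, typically some 5–40%. This behaviour is established for healthy-donor NK cells after three days with autologous, bead-activated CD4 T cells. It is untested with thawed cells and should be treated as possible in banked samples.

A label applied beforehand identifies NK cells whatever the source of either signal. Stain the thawed NK cells with 5 µM CFSE for 10 minutes at room temperature, wash, and distribute them between co-cultures and NK-only wells. At harvest, select live, CFSE-positive singlets, allowing for dilution by division, and compare their CD3 and CD4 between conditions.

The conventional gate is adequate if neither marker rises. A rise in either is the result to plan for, and the laboratory should then compare its age groups using the CFSE gate.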